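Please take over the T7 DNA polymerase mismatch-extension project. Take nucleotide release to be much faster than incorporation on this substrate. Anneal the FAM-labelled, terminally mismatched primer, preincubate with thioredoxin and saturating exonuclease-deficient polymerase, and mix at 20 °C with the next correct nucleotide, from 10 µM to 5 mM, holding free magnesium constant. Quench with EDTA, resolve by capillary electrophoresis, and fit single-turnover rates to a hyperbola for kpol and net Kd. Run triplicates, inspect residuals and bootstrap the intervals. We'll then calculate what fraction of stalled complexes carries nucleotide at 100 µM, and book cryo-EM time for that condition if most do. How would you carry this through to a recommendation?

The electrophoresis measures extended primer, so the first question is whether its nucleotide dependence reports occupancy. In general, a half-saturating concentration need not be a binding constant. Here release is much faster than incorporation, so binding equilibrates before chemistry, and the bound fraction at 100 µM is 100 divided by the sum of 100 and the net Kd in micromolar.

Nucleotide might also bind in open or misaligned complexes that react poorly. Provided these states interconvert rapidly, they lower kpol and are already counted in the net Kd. On paper, then, the midpoint should equal the net Kd. But would anything in the plan tell us if that model were incomplete? Triplicates, residuals and bootstrapping test precision and curve shape, and none of them observes binding.

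Reasoning goes no further, and the rest comes from limited experimental evidence on T7 mismatch extension. Rates can keep rising after the active site has filled, giving a clean hyperbola with a midpoint at least severalfold above the net Kd, even with fast release. A second, weakly bound nucleotide may accelerate chemistry, though that is inferred and may not hold for every mismatch. A midpoint of several hundred micromolar could therefore make us abandon a condition where most complexes carry nucleotide.

I would report the quench midpoint as Km and add a direct binding measurement, using a fingers-labelled polymerase that retains activity. Titrate its fluorescence with a dideoxy version of the mismatched primer, starting well below 100 µM, and check by stopped-flow with the normal primer, since the 3′-OH can alter affinity. Book cryo-EM if those binding data put the net Kd below 100 µM.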